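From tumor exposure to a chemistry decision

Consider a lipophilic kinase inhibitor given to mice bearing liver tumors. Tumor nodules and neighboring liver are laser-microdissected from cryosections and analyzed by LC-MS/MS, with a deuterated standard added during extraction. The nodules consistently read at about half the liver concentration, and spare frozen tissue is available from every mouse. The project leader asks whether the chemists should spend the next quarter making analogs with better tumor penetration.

First establish that penetration is actually poor. Microdissection can miss a different fraction of drug in each tissue, sometimes reversing their order. A standard added during extraction cannot track earlier losses or unreleased drug, and consistency among mice demonstrates only precision.

Homogenize liver and carefully trimmed nodules from the same mice, and check the drug's stability in both matrices. For each tissue, compute f as the geometric mean of the per-mouse ratios of microdissected to homogenate concentration. Then apply this formula:

Corrected tumor-to-liver ratio = raw ratio × f(liver) / f(tumor).

If recovery from liver were more than twice that from tumor, the apparent deficit would become an excess. Propagate the uncertainty in both factors, plot the two sample types to look for remaining disagreement, and identify the scaled values in the report.

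Little is known about how widely such factors vary among drugs, and whole nodules are an imperfect match for captured regions. Commit the chemists only if a meaningful deficit survives your own correction.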